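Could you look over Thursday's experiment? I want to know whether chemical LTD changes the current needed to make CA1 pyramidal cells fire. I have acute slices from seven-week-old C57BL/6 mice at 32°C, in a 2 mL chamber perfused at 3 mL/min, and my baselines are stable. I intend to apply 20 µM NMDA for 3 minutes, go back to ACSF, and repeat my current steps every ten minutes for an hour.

Go straight from NMDA into 100 µM APV for 5 minutes before returning to ACSF. Your chamber needs two minutes for 95% exchange, and the tissue probably holds NMDA longer, so rinsing alone can leave some neurons irreversibly depolarized. Discarding them may skew your sample toward hardy cells. APV cuts off the receptor current, and LTD still develops.

Prime its line so that it arrives just as NMDA delivery stops, and use ACSF containing 1.3 mM magnesium and 1 mM ascorbate throughout. Compare firing changes against time-matched cells given only APV.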